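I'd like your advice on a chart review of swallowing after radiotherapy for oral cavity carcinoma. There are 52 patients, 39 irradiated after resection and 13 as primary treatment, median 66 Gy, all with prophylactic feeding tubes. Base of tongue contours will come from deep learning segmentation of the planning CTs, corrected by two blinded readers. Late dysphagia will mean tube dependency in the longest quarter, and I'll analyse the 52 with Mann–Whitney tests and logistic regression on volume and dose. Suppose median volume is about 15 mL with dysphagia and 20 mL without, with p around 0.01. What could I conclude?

My first thought is that surgery could both shrink the measured base of tongue and impair swallowing. Could pooling create the whole difference? About 13 patients will have dysphagia. Even if all 13 were operated on, so were 26 of the other 39, an imbalance of only a third. Treating the medians roughly as means, surgery would have to remove about 15 mL on average to explain a 5 mL gap. That is implausible, especially as the base of tongue is oropharyngeal and most oral cavity resections largely spare it. A few extensive glossectomies could still contribute, so I would identify them.

I also wonder about segmentation, since these models generally learn from intact anatomy and rely on landmarks that flaps, tumour and dental artefact can obscure. But two blinded readers correct the contours. A systematic 25% underestimate concentrated in the dysphagia group seems unlikely to survive that, although heavily reconstructed cases deserve a second look.

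Finally, small volume might reflect sex, body size or general muscle wasting. That would change the explanation while leaving the association real, and 13 events cannot support much adjustment beyond volume and dose.

I would conclude that smaller base of tongue volume on planning CT is associated with prolonged tube dependency in this cohort, making it a candidate risk marker. I would check that the direction holds among the 39 operated patients and after excluding resections involving the tongue base. I would not claim that small volume causes dysphagia or propose a clinical cutoff.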